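Read the trace hastily, and you would say that S0859 is slow to block bicarbonate uptake in airway cells. But the drug also briefly raises the current being recorded, probably by opening chloride channels. That rise hides the start of the fall and creates a false delay.

Now take arteries. Lipase inhibitors are added to see whether sparing a signalling lipid improves relaxation. At doses customary in cell work, they reportedly relax the vessel themselves, and the lipid can get the credit. Nobody knows why, so these cases share only a pattern: one drug reaches the readout by two routes.

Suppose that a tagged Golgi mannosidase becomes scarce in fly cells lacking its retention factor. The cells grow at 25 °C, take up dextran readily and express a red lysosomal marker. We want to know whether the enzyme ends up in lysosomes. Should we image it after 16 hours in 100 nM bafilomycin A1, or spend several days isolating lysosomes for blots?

The first option trusts a blocker to stop the end of a journey and leave the rest alone. If it also acts along the way, it helps to create the distribution we see.

Bafilomycin inhibits a proton pump that acidifies the Golgi as well as lysosomes. Preserving protein is the intended action, like the falling current or the spared lipid. The extra action, apparently, is to block Golgi exit, since long treatment can rescue a poorly retained enzyme in the Golgi itself. For fly cells that is only a suspicion, but we could wrongly dismiss lysosomes. And because both compartments use the same pump, we can't count on a lower dose to separate the effects.

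So isolate lysosomes without bafilomycin. Feed wild-type and mutant cells dextran-coated magnetite for 24 hours, chase for 24, homogenize without detergent and capture magnetically, checking purity in these cells. Leave one set untreated, and give another E64d, leupeptin and pepstatin A for the last 24 hours, since digestion may leave too little to detect. Blot both for intact enzyme and the fragments that staining can miss, looking for an excess in the mutant.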